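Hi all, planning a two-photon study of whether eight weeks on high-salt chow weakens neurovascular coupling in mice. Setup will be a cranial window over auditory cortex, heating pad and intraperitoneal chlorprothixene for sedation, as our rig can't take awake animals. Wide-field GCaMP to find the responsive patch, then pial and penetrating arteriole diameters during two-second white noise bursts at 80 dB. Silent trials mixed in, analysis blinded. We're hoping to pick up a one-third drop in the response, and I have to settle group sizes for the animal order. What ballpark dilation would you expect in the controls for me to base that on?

A two-second sound in an awake mouse might dilate responsive cortical arterioles by roughly 5 to 10%. Whether that range transfers depends on what else reaches those vessels.

Chlorprothixene passes from the peritoneum into the circulation and then into both brain and vessel wall. Besides dopamine receptors, it blocks alpha-1 adrenergic, serotonin, histamine and muscarinic receptors. It can therefore relax arterial muscle, lower blood pressure and blunt the arousal-related part of a sensory response. An arteriole already widened, directly or through autoregulation, has less room to dilate. The control response could be much smaller than the awake value, or effectively absent, though results on this differ between labs. Salt-fed animals may also respond differently to the drug.

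The other steps are less troubling. The heating pad counters sedative-induced cooling, silent trials account for spontaneous vasomotion, and blinding protects the diameter measurements. GCaMP mapping will show that the sound reaches the cortex and that the right patch is being imaged. It cannot show that the vessels remain able to respond, since strong calcium signals can coexist with little dilation.

The uncertainty matters greatly for the order. With an illustrative between-mouse standard deviation of two percentage points, 80% power and a two-sided 5% threshold, detecting a one-third drop takes about 10 mice per group if controls dilate by 8%, about 24 if they dilate by 5%, and over 60 if they dilate by 3%. Near zero, no practical number suffices. Measuring more vessels improves each animal's estimate but does not replace animals.

No borrowed control value is dependable enough here, so hold the main order and first image four or five normal-chow mice, at the intended final age, under the exact sedation and stimulus protocol. If dilation clearly exceeds the silent trials, size the groups from its mean and a conservatively inflated standard deviation. If calcium responses are clear but dilation is marginal, change to a regimen the rig can accommodate, such as low-dose medetomidine with light isoflurane, and establish the control response under it before committing to eight weeks of diet.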